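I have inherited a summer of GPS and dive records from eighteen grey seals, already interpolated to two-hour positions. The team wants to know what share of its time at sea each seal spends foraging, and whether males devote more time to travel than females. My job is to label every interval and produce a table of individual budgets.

A seal can search at two scales, circling tightly inside a patch and wandering loosely around it. If I pool everyone in a hidden Markov model with only search and transit, some wandering will count as transit. Males could then appear to forage less simply because they search more widely. The shortfall varies by seal, so I cannot apply one correction.

I will therefore fit two pooled models, one with two movement states and one with focused search, broad search and transit. Both need gamma steps, zero-mean wrapped Cauchy turns and about 25 random starts, with non-diving and unreliable intervals fixed as known states.

Then I will map both classifications. I will keep the third state if it picks out coherent winding stretches and leaves transit fast and direct. BIC tends to reward extra states, so it cannot decide this for me.

My table will show focused, broad and total search per seal, and whether any sex difference survives the model change. Without evidence of feeding, I can only call this putative foraging.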